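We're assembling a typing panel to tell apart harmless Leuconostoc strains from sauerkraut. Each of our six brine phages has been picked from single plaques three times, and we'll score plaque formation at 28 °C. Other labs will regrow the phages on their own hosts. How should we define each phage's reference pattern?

You are about to treat each tube as one entity because of how it was prepared. A hidden mixture gives the sum of its members' responses, and that sum can change whenever growth conditions favour one member.

A typing stock containing two phages could therefore have too broad a reference pattern. If another lab's host supports just one, identical bacteria might be assigned different types.

Triple picking can leave unrelated phages together, possibly through aggregation or prophage release, so each pattern describes only that lot until it is checked. Assemble all six stocks de novo, reviewing every well-covered contig, and look for distinct particle sizes by electron microscopy. In a mixed stock with clearly different tails, comparing the tail ratio with the tape measure gene ratio gives a tentative pairing. Try separating such members on different hosts, verify them again, and confirm plaques by genome-specific PCR before fixing the reference patterns.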